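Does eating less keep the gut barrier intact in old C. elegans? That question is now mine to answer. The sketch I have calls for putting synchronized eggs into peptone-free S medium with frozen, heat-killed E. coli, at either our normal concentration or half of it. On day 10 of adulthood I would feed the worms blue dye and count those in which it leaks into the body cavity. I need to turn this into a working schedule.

The thing I have to change is when the half ration starts. In this kind of liquid culture, halving a heat-killed ration that supports normal growth can send larvae into dauer arrest. My instinct that there is food to spare comes from live bacteria, which tolerate roughly 30- to 40-fold dilution. Both margins come from bench experience, with no documented dilution curve, but I won't risk comparing aged intestines with those of arrested larvae. My question concerns adults, so all the worms can grow up on the same food.

First, I'll freeze and thaw the bacterial pellet, heat it at 80°C for 1 hour, and resuspend it in S medium at 9 × 10^9 cells/mL. That is a workable full ration with HT115(DE3), so I'll use that strain. The eggs go into 12-well plates with 1.55 mL per well, at 20°C and 135 rpm, with fresh food every 3 days.

At about 72 hours I'll confirm that the worms are adults. Should the full ration fail to get them there, I'll try raising it. Once they are adults they cannot enter dauer, and I can wash them and divide them between diets. Whether half rations will benefit or starve them is unsettled, so the fully fed group stays throughout.

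If we later want restriction during development, I'll first set up three wells per ration with 25–50 synchronized eggs each. I'll count adults on days 3–5, before their offspring mature, and confirm dauers by survival in 1% SDS. A reduced ration on which the larvae mature is usable for that batch of food.

For this run, I'll seed everything on full food on Monday, confirm adulthood and split on Thursday, and count the days to the dye assay from there.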